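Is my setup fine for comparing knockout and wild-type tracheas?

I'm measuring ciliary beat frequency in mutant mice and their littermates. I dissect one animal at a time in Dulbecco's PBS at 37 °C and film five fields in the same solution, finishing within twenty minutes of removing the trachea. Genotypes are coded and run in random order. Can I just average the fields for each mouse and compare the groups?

Readings like yours come from cilia that keep beating after excision, supported by the cells' reserves and the surrounding liquid. The bath becomes limiting when it lacks potassium, or when tissue spends more than about two hours without glucose. All-day work therefore calls for something like 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, with controls for the gradual speeding up that follows.

Your warm Dulbecco's already contains potassium, and you finish in twenty minutes, so neither concern applies. Keep your solution, average the fields, and compare genotypes with each mouse as one replicate.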